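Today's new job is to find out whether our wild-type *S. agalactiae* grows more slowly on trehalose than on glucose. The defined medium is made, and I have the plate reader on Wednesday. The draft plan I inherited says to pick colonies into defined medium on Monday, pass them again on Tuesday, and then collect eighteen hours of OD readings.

By Wednesday, I might no longer have a wild-type culture. Two nights in that medium could enrich cells mutated in *fabT*, the fatty acid repressor gene, and I would mistake their growth for acclimation. I will instead start three colonies in Todd Hewitt on Tuesday, refresh them in it on Wednesday, and wash twice in sugar-free defined medium just before loading. They can adjust during the first couple of doublings, which I won't fit. I don't know whether our strain is susceptible, so I will sequence *fabT* from bulk inocula and finished wells.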